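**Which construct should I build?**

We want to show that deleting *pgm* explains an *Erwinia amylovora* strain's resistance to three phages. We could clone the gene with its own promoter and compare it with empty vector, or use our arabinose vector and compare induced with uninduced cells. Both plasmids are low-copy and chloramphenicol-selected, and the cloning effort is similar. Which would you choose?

**Best answer**

Ask what differs within each comparison. In the second, expression arrives together with a chemical treatment, and whatever that treatment does will be booked to expression. Prime editing has a comparable trap: targeting the nicking enzyme to a reporter can reduce protein even without an edit, inflating apparent efficiency.

For you, the treatment is a sugar supplied to a sugar-metabolism mutant, and the error would be false complementation. Arabinose can restore this mutant's susceptibility to some phages with no plasmid present. The mechanism is unknown. Pathway diagrams don't predict it, and bulk exopolysaccharide measurements don't reveal it.

Choose the native promoter, and titer all three phages on the wild type, empty-vector mutant and complemented mutant using the same medium. If you do use the arabinose vector, test those strains both with and without inducer. Rescue seen only on induction counts for *pgm* only to the extent that it exceeds the empty-vector mutant given the same arabinose.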